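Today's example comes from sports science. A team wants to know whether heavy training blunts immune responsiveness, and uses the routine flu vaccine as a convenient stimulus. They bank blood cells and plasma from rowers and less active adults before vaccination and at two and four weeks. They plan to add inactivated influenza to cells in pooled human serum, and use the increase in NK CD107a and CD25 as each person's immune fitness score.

Notice whose antibodies are in the wells. Pooled adult serum brings influenza IgG that supports both markers from the outset, so everyone could appear unresponsive to vaccination. Nor does CD25 reliably indicate T cell help: it needs IgG and type I interferon, but not detectably IL-2. Use IFN-γ for cellular change and paired plasma for antibody effects.

First, batch-test and divide one serum lot. Run one portion through protein G Sepharose, sterile-filter it, and confirm roughly 95–98% depletion by antigen-specific ELISA. Make matching media with 10% of either portion.

Next, thaw each person's visits together and rest them for four to six hours without cytokines. Prioritize week two, because enhancement fades by week twelve.

Plate 200,000 cells per well in each medium, with and without antigen, for 18 hours. Anti-CD107a goes in immediately, and monensin and brefeldin A at hour 15. If pilot signals are weak, add 12.5 pg/ml IL-12 and 10 ng/ml IL-18, with cytokine-only controls.

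Now subtract matched controls. Intact minus depleted estimates IgG's contribution. Post-vaccination minus baseline IFN-γ, within one medium, estimates cellular change. Expect increases in only about half your participants.

Stratify by CD57 expression and cytomegalovirus status, or unequal infection rates could resemble a training effect. Seropositive people show little antigen-driven boost, so include 5 ng/ml IL-12 plus 50 ng/ml IL-18, where their enhancement appears.

Then compare each person's baseline and two-week plasma on the same baseline cells, reading CD107a after six hours with split antigen. Separate vaccine types: increases can follow intramuscular but not intranasal vaccination, and unexplained decreases also occur. Recheck with four-week plasma, whole inactivated virus or 18-hour cultures.

Finally, the cellular evidence is limited to previously exposed adults given unadjuvanted vaccines, and laboratories do not all agree. Verify that depletion reduces CD107a and CD25 but preserves IFN-γ, and that anti-IL-2 reduces IFN-γ against an isotype control.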